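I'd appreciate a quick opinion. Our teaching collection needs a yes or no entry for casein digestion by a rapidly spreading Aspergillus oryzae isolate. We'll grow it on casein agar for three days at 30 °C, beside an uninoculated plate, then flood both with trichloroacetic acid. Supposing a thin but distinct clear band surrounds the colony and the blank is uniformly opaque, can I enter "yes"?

A thin band around something that is itself expanding raises the possibility that much of the evidence lies underneath. Whenever a producer overtakes its product, the visible remainder understates what was made. A. oryzae can do this to its halo, which spoils rankings and can make a producer look negative.

However, you only need to know whether digestion occurs, and in the outcome you describe you can see it. Overgrowth can conceal cleared agar, but it can't create a clear band outside the colony. Uncovering more would leave the answer unchanged. Read the plates on day three as planned, and if the band is there, enter "yes".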